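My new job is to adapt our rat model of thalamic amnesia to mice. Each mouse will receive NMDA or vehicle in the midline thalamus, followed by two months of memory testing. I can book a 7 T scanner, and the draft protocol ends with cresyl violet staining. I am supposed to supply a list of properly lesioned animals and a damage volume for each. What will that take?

I need an early verdict on each infusion and a final size, and I should get them separately. In rat midline thalamus at 7 T, T2 brightness an hour after NMDA distinguishes successes from failures, which histology reveals only when testing is over. But the bright region averages about five times the eventual lesion, and the ratio varies too much to divide out. Low-power cresyl violet tracing gives about half the volume obtained with the neuronal marker NeuN, and it reads smaller after months. I expect similar trouble in mice, though even rat results vary among labs, so my first animals will serve as a check.

I'll scan those NMDA and vehicle mice at one hour and again at 24 hours, in case their signal develops late. My starting sequence will be T2-weighted turbo-RARE with TR 2000 ms, effective TE 48 ms and 0.3 mm slices. I'll outline the bright region and multiply the summed areas by the slice spacing. Little or no brightness will mark a probable failure, but the cutoff has to come from my own mice.

At two months I'll cut 40 µm sections. One series will be blocked and incubated in mouse anti-NeuN at 1:2000 for 18 hours at room temperature, then in biotinylated secondary at 1:500 for an hour, followed by peroxidase detection. With a mouse antibody on mouse tissue, I also need to block endogenous immunoglobulin and include a control without primary. I'll trace the NeuN-free zone on every fourth section and multiply the summed areas by 0.16 mm, adding sections if the coefficient of error exceeds 7%.

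I'll trace adjacent cresyl violet sections blind and look for neuronal loss at high magnification wherever the outlines conflict. If neither scan identifies the lesioned mice, I'll rely on histology. My decision is to report NeuN volumes and exclude no mouse by scan until my cutoff has held in a fresh batch.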